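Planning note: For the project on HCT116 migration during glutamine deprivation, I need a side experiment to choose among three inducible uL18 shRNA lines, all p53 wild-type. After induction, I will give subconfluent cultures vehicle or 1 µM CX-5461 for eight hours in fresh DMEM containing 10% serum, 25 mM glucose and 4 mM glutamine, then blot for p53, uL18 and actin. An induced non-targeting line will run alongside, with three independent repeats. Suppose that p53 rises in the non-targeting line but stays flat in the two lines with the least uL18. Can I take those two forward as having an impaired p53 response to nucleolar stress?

The expected mechanism is well established. When ribosome synthesis is disrupted, uL18 joins uL5 and 5S rRNA in inhibiting MDM2, allowing p53 to accumulate. Depleting uL18 should blunt that rise, so the issue is whether something else could plausibly give the same pattern and lead to the wrong choice of lines.

Inactive drug, insufficient exposure or an effect of the inducer would also affect the induced non-targeting line, which responds. Nutrient shortage could limit p53 synthesis, but these cultures are subconfluent and spend only eight hours in fresh medium with serum, glucose and 4 mM glutamine. The deprivation used in the main project does not apply here. A flat response could also mean that knockdown had already raised p53 to a ceiling, but that would be evident in the vehicle lanes, and uL18 loss is unusual among ribosomal protein defects in causing little p53 activation.

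CX-5461 also causes DNA damage, which can stabilise p53 by other routes. However, a route that bypassed uL18 would tend to preserve the rise and make a good knockdown look ineffective. It would not readily explain two flat responses.

The strongest alternative is that uL18 depletion slows growth and translation, indirectly reducing p53 accumulation. This may contribute, and the blot cannot apportion it. Yet p53 turns over rapidly, so even reduced synthesis should allow some accumulation over eight hours if degradation were being blocked. The proposed description also makes no claim that responses to every other stress are intact. Finally, an off-target effect or clonal p53 defect would have to occur in precisely the two lines with the least uL18, a much less economical explanation than the known mechanism.

Given that pattern across three independent repeats, the risk of choosing the wrong lines is low. Both can go forward as having an impaired p53 response to nucleolar stress.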